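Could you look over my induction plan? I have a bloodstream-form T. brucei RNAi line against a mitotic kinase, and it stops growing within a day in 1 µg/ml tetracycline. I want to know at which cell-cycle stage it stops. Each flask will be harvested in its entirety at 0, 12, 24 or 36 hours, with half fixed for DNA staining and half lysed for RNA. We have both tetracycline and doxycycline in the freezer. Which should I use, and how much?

Stay with 1 µg/ml tetracycline.

The choice becomes delicate when cells must recover after the inducer is removed. Carryover could then prolong knockdown and make a reversible arrest look permanent, so you would titrate doxycycline around 300 pg/ml to find the lowest fully arresting dose. Your cells go straight from induction into fixative or lysis buffer. Nothing depends on the RNAi switching off, and your established dose already does the job.

1. Grow the line in medium containing tetracycline-free serum and its usual selection drugs, keeping it in logarithmic growth.
2. Split the culture into induced and uninduced flasks for each harvest. Choose densities and volumes that provide enough material while keeping controls below about 10^6 cells per ml, since crowding also alters the cell cycle.
3. Add tetracycline to 1 µg/ml, and give the controls the same volume of solvent. If an induced flask needs diluting, use medium containing the same concentration of inducer.
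4. Count each flask at harvest so that you can relate the staining to the onset of arrest.
5. Fix half, stain with DAPI, and score nuclei and kinetoplasts in a few hundred cells on coded slides. Record abnormal combinations separately.
6. Extract RNA from the other half and measure the kinase transcript against a stable reference, comparing it with the matching uninduced sample.
7. Repeat on three separate occasions, and compare the proportions in each cell-cycle class using the independent cultures as replicates.

Give most weight to the earliest harvest at which the transcript is depleted and one class accumulates, because later samples are more likely to include secondary effects. You can then report where the cells stall while the kinase is being knocked down.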